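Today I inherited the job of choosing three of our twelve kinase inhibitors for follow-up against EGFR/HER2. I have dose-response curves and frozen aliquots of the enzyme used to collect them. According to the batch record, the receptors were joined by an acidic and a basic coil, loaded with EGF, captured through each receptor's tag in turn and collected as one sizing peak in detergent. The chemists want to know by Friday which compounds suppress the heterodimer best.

Sorting the curves by IC50 is the natural first move, but that would rank inhibition of everything in the tube. EGF makes EGFR pair strongly with itself, and homodimers can persist through this purification. They run at nearly the same size, and the mixture still gives both gel bands. They might be half my material, although that estimate rests on little evidence. I could end up selecting the best homodimer inhibitors.

First, I will assess the competition by fluorescence-detection gel filtration of differently labeled receptors, with and without EGF and coils. Ready homodimer formation alongside tether-dependent heterodimers would be a warning.

Second, and most important, I need the EGFR:HER2 molar ratio, R, of these very aliquots. Quantitative mass spectrometry will supply it. Provided only the two dimers are present, the heterodimer fraction is f = 2/(R + 1), so R = 3 means half. I will also check saved peak fractions for drift.

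Third, I will request cryo-EM classification allowing for both species, with particles counted before any classes are discarded. That gives an approximate cross-check.

Fourth, I will replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers but preserves HER2 binding and phosphorylation. Replacing HER2's arm, residues 270–285, impairs both readouts and supplies a negative control. Neither variant is validated for purification or turnover, so each needs its composition measured.

Fifth, I will assay EGFR homodimers under identical conditions at every inhibitor dose. Assuming independent contributions, I can calculate k_hetero = [k_obs − (1 − f) × k_homo]/f at each dose, using rates per dimer. Then I will propagate the error in f, refit the curves and compare them with curves from the EGFR arm variant.

Any ranking I send before then must say that the homodimer contribution is undetermined. Even the final ranking will apply to tethered complexes in detergent.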